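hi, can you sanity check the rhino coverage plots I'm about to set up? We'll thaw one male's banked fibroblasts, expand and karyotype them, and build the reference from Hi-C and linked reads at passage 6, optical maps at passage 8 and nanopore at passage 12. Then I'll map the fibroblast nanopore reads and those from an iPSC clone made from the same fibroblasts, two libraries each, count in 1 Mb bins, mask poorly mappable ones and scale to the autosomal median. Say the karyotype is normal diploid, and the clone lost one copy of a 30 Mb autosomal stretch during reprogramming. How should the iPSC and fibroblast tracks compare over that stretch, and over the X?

Scaling to the autosomal median puts two copies at 1.0 and one copy at 0.5. A 30 Mb loss is only about 1% of the genome, so it won't appreciably move that median. The different passages shouldn't matter either, since the reference just supplies coordinates and the fibroblasts are karyotypically normal. Because the loss arose during reprogramming, the stretch is present in the reference, and because it's a clone, every cell should carry the deletion.

Your animal is male, so both samples have a single X. The pseudoautosomal tip may sit nearer 1.0 in both if Y reads map there. Each sample's two libraries should agree closely at this bin size.

Over the deleted stretch, expect the fibroblasts to stay at 1.0 while the iPSCs step down to about 0.5 for roughly 30 bins, giving an iPSC-to-fibroblast log2 ratio of −1. Over the X, both tracks should lie together at about 0.5, giving a log2 ratio of zero.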